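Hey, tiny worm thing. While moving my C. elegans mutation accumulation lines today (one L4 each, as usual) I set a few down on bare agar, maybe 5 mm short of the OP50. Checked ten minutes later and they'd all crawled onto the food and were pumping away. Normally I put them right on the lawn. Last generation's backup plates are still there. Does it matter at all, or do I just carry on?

Just carry on. A few minutes on bare agar is harmless to an L4, and you've seen them all reach the food and start feeding. It won't affect mutation accumulation, and since every worm made it, you haven't introduced any selection.

Keep the backups as usual and check for progeny at the next transfer. Setting worms just beside the lawn is common practice anyway, and watching them crawl away is a handy check that the pick didn't hurt them.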